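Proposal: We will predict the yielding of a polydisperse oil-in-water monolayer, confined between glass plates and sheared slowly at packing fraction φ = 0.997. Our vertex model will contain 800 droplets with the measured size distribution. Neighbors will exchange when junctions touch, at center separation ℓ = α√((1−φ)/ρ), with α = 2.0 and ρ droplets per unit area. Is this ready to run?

Review: The size distribution is measured, but the trigger for rearrangement comes from ideal geometry, which assumes a smooth approach to the endpoint. Driving a system slowly does not ensure that each part moves slowly. If a part gives way early, a model that waits for the endpoint stores too much deformation.

Here that part is the flat contact between two droplets. In dense, confined emulsions it can collapse abruptly while still about one junction width long, even without adhesion, for reasons that remain unknown. With α = 2.0, the model will yield too late and overstate how far the droplets stretch.

Please test the junction-touching rule before the production runs. Start from a flat length of one junction width. Film many exchanges, recording flat length, junction width and junction center separation, and take the onset of rapid collapse as the threshold. Check that it holds when frame rate and shear rate change. Then simulate several cutoffs at the experimental strain amplitude, and fit α to the measured droplet elongation at yield. Expect roughly twice the classical value, although the fit depends on the model. Keep ℓ√ρ below about 0.3, where these simulations remain reliable, and compare the fitted cutoff with the filmed center separation.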